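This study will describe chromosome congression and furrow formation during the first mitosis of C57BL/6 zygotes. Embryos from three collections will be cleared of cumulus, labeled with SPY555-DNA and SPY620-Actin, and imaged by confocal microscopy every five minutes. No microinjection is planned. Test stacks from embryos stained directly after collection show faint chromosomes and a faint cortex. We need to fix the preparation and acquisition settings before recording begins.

The usual first response would be more laser power or more dye, but both can perturb mitosis. We will instead remove the zona pellucida, which reportedly strengthens labeling considerably despite the small size of these probes.

Zygotes will be watched in acid Tyrode's just until the zona dissolves, then washed promptly and gently through several KSOM drops. Staining will last 1.5 hours in 500 µL oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 (37°C, humidified 5% CO₂). Embryos will be washed and mounted in medium containing each dye at 1:1,500, then covered with mineral oil.

We will discard the test-stack exposures, which could now saturate, and set new ones on zona-free embryos, allowing for chromosome condensation.

Because the evidence is qualitative and from a single laboratory, we will calculate each channel's background-subtracted intensity ratio of zona-free to intact siblings at identical, unsaturated settings. Mitotic timing and cleavage will be checked against unstained controls of both preparations.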